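Transect surveys aim to turn sightings of fish schools into biomass. Observers may split loose patches close to their route while merging those far away. The shortage of distant sightings then looks like missed fish, and correcting for it adds biomass that was already counted.

Neuroscientists cluster neural responses to learn how many task variables a population encodes. The best-scoring solution tends to contain too few, probably partly because correlated variables share a cluster. The mechanisms differ, but both methods can record several things under one entry.

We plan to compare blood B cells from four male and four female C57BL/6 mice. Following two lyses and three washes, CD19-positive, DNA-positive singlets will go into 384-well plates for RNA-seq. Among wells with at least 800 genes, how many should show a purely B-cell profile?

Each event is again one entry, which absorbs whatever the detector fails to separate.

| Entry | Possible contents | Misreading |
|---|---|---|
| Sighting | Several schools | Fewer, larger groups |
| Cluster | Related variables | Too few variables |
| Droplet | B cell and anucleate red cell | B cell expressing globin |

On limited evidence, expect only about three-fifths to be globin-free. The rest can carry moderate or very high levels despite the cleanup, in tiers that probably reflect co-sorted red cells. Dropping them would waste many usable B cells. Instead, calculate each well's mean log(counts per million + 1) for Hba-a1, Hba-a2, Hbb-bs and Hbb-bt. Set tier boundaries at the histogram's dips, and include tier as a covariate when comparing the sexes.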